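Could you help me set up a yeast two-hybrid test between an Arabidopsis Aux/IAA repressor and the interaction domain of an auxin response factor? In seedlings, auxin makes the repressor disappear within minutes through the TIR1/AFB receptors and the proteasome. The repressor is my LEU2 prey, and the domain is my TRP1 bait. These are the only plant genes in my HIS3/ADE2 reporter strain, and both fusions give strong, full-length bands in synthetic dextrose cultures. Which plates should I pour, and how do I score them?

Ordinary dropout plates will do. A short-lived partner causes trouble when the yeast's own proteasome clears it under the conditions of the assay, and then it is worth putting MG-132 and a trace of SDS in the agar. Your repressor's rapid destruction depends on plant auxin receptors, which yeast lacks and you have not supplied. Your blots agree that the protein accumulates. An inhibitor would add expense and stress the cells for no expected gain.

1. Prepare the test pair, the bait with a known partner, and the bait with an empty or unrelated prey. Also pair your repressor with the empty bait vector, to check that it does not activate the reporters alone.
2. Select transformants on −Leu/−Trp, and pick a few independent colonies of each combination.
3. Pour three kinds of synthetic dextrose agar: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Keep the two reporter selections separate, because a weak interaction may fail to satisfy both together.
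4. Grow the cultures overnight in −Leu/−Trp medium. Wash the cells in sterile water, adjust them to an OD600 of 1, and make a tenfold dilution series.
5. Spot equal volumes of every series on each kind of agar, so that the test pair always shares a plate with its controls.
6. Incubate at 30°C for three days, and photograph the plates.
7. Check that all combinations grow similarly on −Leu/−Trp and that the positive control grows under selection. If either check fails, fix that before reading further.
8. Score an interaction if your pair grows at greater dilutions than both negative controls on the same selective plate.

If the pair is positive, a pull-down would give independent support. If it matches the negative controls, report that you detected no interaction with these constructs. You could then swap bait and prey, as you would for any pair, in case one fusion obstructs the binding surface.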